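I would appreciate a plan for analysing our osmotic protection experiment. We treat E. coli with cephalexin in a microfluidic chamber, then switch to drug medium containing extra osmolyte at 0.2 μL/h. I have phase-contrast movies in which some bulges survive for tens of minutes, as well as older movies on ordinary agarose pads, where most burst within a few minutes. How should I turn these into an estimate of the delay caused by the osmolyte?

First collect a flow-only control, using the same chamber, cephalexin dose, 0.2 μL/h rate and medium switch, but no extra osmolyte. Measure your delay against that. Even this mild flow can lengthen lifetimes, so the pad comparison mixes two effects. An attached bulge swells as the wall defect widens, raising its membrane tension, pR/2, where p is turgor pressure and R is radius. Flow can break a bulge free, ending that growth and letting it persist.

Then handle both perfused groups as follows.

1. Acquire a frame at least every two seconds, and keep recording long enough to cover your persistent bulges.
2. Begin timing when the fitted radius crosses one resolvable threshold, for example 0.2 μm. Where a cell has multiple bulges, time whichever ruptures first.
3. Watch each bulge's connection to its cell. A visible gap or independent motion counts as detachment, while stalled growth calls for a closer look. Once they part, follow bulge and body separately, because a free bulge says little about its parent.
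4. End timing at rupture, and read the radius one frame earlier. Keep a separate count of events briefer than one frame or one second, whichever is longer. Censor bulges that wash away or survive the recording.
5. State the detached fraction for each group, and present lifetimes both with and without those bulges. Analyse detachment as a competing outcome. Older bulges have had more chances to detach, so just removing them skews the answer.
6. Compare the groups with bootstrap intervals and distribution-free tests, since lifetimes are approximately exponential.

Finally, plot radius against time for your longest survivors. Evidence for the flow effect is modest, and detachment's share of it is unknown, so this check matters. Traces that flatten after separation point to detachment. If attached control bulges also outlive those on pads, look for other differences between the platforms, and repeat with the pump slowed or stopped.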